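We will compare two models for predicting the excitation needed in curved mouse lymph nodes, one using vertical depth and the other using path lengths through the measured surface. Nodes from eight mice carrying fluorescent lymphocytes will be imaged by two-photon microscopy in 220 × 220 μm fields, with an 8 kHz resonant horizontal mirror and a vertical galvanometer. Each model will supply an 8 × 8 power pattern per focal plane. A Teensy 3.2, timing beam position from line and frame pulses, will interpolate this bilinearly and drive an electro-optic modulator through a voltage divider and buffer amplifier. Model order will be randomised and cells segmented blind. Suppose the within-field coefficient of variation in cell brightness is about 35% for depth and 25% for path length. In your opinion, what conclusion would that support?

Two-photon fluorescence scales roughly with the square of excitation power, so brightness uniformity is a sensitive test of these models, provided their patterns reach the tissue faithfully.

The first concern is controller speed. An 8 kHz mirror completes each sweep in 62.5 μs, leaving about 8 μs per pattern column on average and roughly 5 μs at the centre. A Teensy 3.2 has several hundred clock cycles in that interval, enough for efficient interpolation, and its analogue output can follow modest steps in roughly a microsecond or two. Serious distortion would require lags approaching a column's duration or abrupt power jumps, whereas a node's curvature calls for smooth gradients. Residual blurring would tend to erode the better model's advantage.

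The divider and buffer also filter the signal, and the modulator responds nonlinearly to voltage. With ordinary kilohm resistors and tens of picofarads, however, the added delay is well below a microsecond. Routine power calibration handles the nonlinearity, and both models share this hardware.

The fluorescent label can also bleach, but a few stacks at normal imaging powers should cause little loss, and randomised order prevents it from consistently favouring either model.

The result would therefore support path length through the measured surface as the better predictor of the excitation needed for uniform brightness within these fields. The coefficient of variation falls by about 29%, corresponding to roughly half the relative variance. The remaining 25% includes real differences in cell labelling, tissue heterogeneity and measurement noise, so it is not all model error.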